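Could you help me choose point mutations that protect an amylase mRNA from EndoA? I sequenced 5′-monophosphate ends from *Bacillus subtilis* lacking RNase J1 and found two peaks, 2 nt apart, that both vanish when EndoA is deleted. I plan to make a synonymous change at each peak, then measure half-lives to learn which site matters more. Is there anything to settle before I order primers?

Such peaks arise after cleavage. EndoA leaves an unligatable 5′-hydroxyl at +1, and in your strain an unidentified activity removes two nucleotides, exposing a monophosphate at +3. Another round gives +5. You therefore probably have one cut, and mutations at the peaks could miss its recognition motif.

Count two nucleotides upstream from the first peak to find +1, and look for the motif there. Confirm with a kinase-treated library, which should recover +1. Then make one synonymous change that disrupts the motif, and check that both peaks disappear before measuring half-lives.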